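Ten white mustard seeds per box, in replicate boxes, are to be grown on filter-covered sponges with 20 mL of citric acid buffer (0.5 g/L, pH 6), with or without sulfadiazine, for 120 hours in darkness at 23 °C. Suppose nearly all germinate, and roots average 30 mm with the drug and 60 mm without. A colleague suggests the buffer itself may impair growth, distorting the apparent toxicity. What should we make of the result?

Citrate does more than hold pH: it binds calcium and magnesium and brings counter-ions with it. At 0.5 g/L it is about 2.6 mM, with roughly 6 mM sodium or potassium after adjustment to pH 6. That is osmotically trivial, and almost no undissociated acid remains. Chelation could slow roots somewhat, but the seeds carry mineral reserves and both groups receive the same buffer. A proportional penalty would cancel in the comparison. To create a twofold difference, citrate would have to interact strongly with the drug, whereas near-complete germination and 60 mm control roots in five days indicate healthy seedlings.

The buffer could also affect exposure. Sulfadiazine has a pKa near 6.5, so about three quarters is in the more permeable neutral form at pH 6. Microbial consumption of citrate could raise the pH and reduce uptake, while the sponge and filter could retain some drug. Sorption should be modest for so polar a compound in 20 mL, and darkness prevents photolysis. These effects would mainly weaken the inhibition and cannot plausibly account for roots half as long.

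The result should be read as it stands: sulfadiazine reduces root elongation by about 50% at this nominal concentration and pH, with little effect on germination. That fits inhibition of plant folate synthesis, which affects sustained growth more than radicle emergence. A water-only control would measure any small cost of the buffer, but the buffer-only boxes are already the right comparison for attributing the effect to the drug.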